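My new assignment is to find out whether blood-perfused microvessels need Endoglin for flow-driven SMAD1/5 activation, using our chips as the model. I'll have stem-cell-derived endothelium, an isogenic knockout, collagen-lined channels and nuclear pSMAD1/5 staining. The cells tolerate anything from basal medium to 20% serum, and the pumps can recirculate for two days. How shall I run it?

Whatever I perfuse will set both the force and the amount of ligand that my protein has to work with. If I thin out an input to quieten the background, I risk making its collector look more important than it normally is.

Here that means serum BMP9 and Endoglin. In HUVECs, knockdown dampens the half-hour response in 0.2% serum, probably for want of ligand, yet has no detectable effect in 20%. After a day in 20%, it pushes pSMAD1/5 above control, which I couldn't have guessed. I can only suspect the same of our cells, but a brief starved run could give me the wrong sign.

I'll use 20% serum without starvation as the main condition, static chips included, and fix separate chips at 30 minutes and 24 hours of low and high shear. A BMP9 spike will test whether our lot is saturating. Starved chips will be a side comparison, and I'll call Endoglin required only if the knockout falls short with ample ligand.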